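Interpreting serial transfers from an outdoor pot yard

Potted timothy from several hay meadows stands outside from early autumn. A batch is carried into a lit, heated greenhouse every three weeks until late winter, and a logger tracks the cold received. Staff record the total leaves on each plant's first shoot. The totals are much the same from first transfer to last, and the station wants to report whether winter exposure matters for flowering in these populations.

Diagnosis: The question remains open. Whether chilling comes from weather or a cabinet, timothy can need it for heading yet show steady leaf totals.

Action: Follow each batch for around 100 days at 15–20 °C, recording when and how many plants head, including failures. Hold daylength at 16 h and report it, because 20 h lighting can let northern plants bypass cold. Include never-chilled controls and known northern and southern references. Tally vegetative, elongating and generative shoots, keeping main and side tillers apart. Nodes alone do not prove flowering, so open questionable tips.

Reading: Heads confined to chilled batches indicate a requirement. Faster or more abundant heading after cold indicates a facultative response. Equally quick, complete heading in the controls indicates no response. If none head, try longer days.

Confirmation: These criteria have only modest greenhouse support, and successive batches meet different seasonal conditions. Check that the references differ, then repeat with 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days, all ending together.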